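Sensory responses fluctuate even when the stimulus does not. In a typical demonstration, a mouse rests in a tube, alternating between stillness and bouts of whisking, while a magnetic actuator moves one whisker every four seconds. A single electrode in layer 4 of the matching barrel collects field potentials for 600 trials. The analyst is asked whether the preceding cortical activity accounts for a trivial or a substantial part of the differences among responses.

The verdict depends on how that activity is summarized. Two features are customary: the voltage level just before stimulation, and a synchronization index, R = P(a–b Hz)/P(1–50 Hz), where P is power over the previous two seconds. Tradition sets a = 1 and b = 5, values suited to anesthesia. Stillness and active waking differ across a much broader range, which is probably why this setting captures only around two thirds of what the two features could explain.

Treat a and b as quantities to be estimated. Split the trials into 420 for training and 180 for testing. Try a few values of a beginning at 1, and step b from 5 to 40 or higher. For every pair, fit a model predicting the first 25 ms of the response from level and R, and retain the pair with the lowest five-fold cross-validation error in the training set. An upper limit in the twenties or thirties is unremarkable, so the search must be wide.

Finally, evaluate the selected and traditional settings on the test set, accepting an improvement larger than two resampling standard errors. Quote the band whenever quoting variance explained, and repeat the search for every new recording.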